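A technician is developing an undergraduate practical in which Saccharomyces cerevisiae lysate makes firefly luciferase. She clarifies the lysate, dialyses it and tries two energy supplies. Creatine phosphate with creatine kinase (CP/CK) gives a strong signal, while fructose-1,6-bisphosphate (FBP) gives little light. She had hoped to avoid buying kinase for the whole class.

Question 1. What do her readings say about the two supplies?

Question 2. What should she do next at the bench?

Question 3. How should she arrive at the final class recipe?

**Answer 1.** The lysate was dialysed, so her ranking applies only to dialysed lysate. FBP regenerates ATP through the lysate's glycolytic pathway, and small molecules needed there probably escaped through the membrane. CP/CK works without that pathway. In Pichia, leaving out desalting can take FBP from last place to roughly double the CP/CK yield. FBP can also power Saccharomyces lysate, but whether it wins there is something she must test.

**Answer 2.** She should make new lysate and keep half out of the dialysis bag. Topping up the old batch with NAD and phosphate is unlikely to serve, and the missing components are unknown.

Each gram of washed cells takes 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate and 2 mM DTT with protease inhibitors. She should start with two cold 15-second beatings with 0.5 mm zirconia beads, then spin for five minutes at 1,500 g and ten at 8,000 g. After dialysing one half, she should run all four pairings of lysate and supply, using 35% lysate, 20 mM substrate, the same luciferase and template-free blanks.

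**Answer 3.** Using crude lysate, she should try 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in all eight on-or-off combinations, in triplicate, and drop whatever fails to help. NAD may do harm.

FBP interacts with magnesium, buffer and nucleotides, so she should vary these together, plus potassium, in a central composite design with squared and pairwise terms. A starting point borrowed from Pichia is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. CP/CK deserves its own tuning.

After checking lack of fit and predicted R², she should repeat the recipe in separately prepared lysates. The class gets crude lysate with FBP if that at least ties with her best CP/CK condition.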